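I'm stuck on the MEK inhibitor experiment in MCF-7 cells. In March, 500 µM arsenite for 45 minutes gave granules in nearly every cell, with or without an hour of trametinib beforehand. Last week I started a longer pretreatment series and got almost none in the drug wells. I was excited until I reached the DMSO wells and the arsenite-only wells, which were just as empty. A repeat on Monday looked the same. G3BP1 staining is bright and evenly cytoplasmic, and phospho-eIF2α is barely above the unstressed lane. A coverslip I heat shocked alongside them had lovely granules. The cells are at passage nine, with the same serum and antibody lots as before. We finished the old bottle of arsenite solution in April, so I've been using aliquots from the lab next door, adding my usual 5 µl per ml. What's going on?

The borrowed arsenite is almost certainly the problem. Phospho-eIF2α barely rises, so the cells are hardly being stressed, while your heat shock shows that they can still make granules and you can detect them.

Most likely the stock is more dilute than yours. Your 5 µl per ml gives 500 µM only from a 100 mM stock. A common commercial solution is 50 mM, although 250 µM would usually still give some granules, so these may be working dilutions. Otherwise, the solution may have oxidized with age, or it may be sodium arsenate, a much weaker inducer. Ask to see the original bottle and the preparation record, which could settle this in five minutes.

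Then compare fresh sodium arsenite at 500 µM with the borrowed stock at 5, 10 and 50 µl per ml for 45 minutes, including an untreated well. If only the fresh stock or larger volumes work, you have your answer. Switch to the fresh stock and label the aliquots with concentration and date. If fresh arsenite also fails, thaw new cells and use new medium.

The last two runs can't tell you anything about trametinib, so repeat that series. Include a lower arsenite dose, around 100 to 200 µM, because the saturated response in March could have hidden a partial effect.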